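In broth, a little targocil stops Staphylococcus aureus growing by blocking export of a cell wall polymer. In human serum, where the bacteria stop dividing but keep accumulating that polymer, a far larger dose can fail to prevent the build-up. Nobody knows why.

Disinfection offers a similar surprise. The detergent SDS strongly inactivates free hantavirus, yet without heat it can leave infected cells infectious, possibly because the viscous cell contents shelter the virus. In both cases, a simplified test makes the target seem more vulnerable than it is where the answer matters.

**Exercise**

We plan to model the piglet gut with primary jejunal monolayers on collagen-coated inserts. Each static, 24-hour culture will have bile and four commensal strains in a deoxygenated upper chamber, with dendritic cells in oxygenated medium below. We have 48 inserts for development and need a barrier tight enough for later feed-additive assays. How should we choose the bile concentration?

**Solution**

A tolerance limit is needed for cells that will live in a mixture. Limits measured with part of the surroundings missing can be too low, because the missing part may protect. Here bile corresponds to the drug or detergent, and a sterile well to the broth or free virus. A sterile titration might therefore exclude a usable dose.

Analogy cannot tell us that the protector may itself be harmful. In static duodenal cultures with apical hypoxia, bile and commensals can each destroy a monolayer that survives both together. The mechanism is unknown, and for pig jejunum this is a suspicion to test.

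Titrate in the complete culture. Run 0, 2, 4 and 8 mM conjugated bile salts, at 4:1 with phosphatidylcholine, with and without bacteria, keeping dendritic cells and final oxygen conditions throughout. Measure live/dead staining and Lucifer Yellow leakage against hypoxic wells with neither addition. Choose the dose nearest 4 mM whose combined wells pass, even if bile-only and bacteria-only wells fail.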